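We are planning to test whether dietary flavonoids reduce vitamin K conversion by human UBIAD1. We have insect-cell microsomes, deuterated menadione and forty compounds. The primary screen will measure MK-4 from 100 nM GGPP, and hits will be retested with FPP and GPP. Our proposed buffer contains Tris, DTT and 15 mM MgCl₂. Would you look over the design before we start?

Choose magnesium for each donor before screening. Your 15 mM will probably shrink the primary signal, because microsomal MK-4 production is strongest without added magnesium. Your FPP and GPP follow-ups should respond the opposite way, improving up to 30 mM.

Run vehicle-only reactions with every donor at 0, 0.1, 1, 10 and 30 mM MgCl₂. Screen GGPP at zero unless you see a gain, and confirm apparently donor-selective hits in a shared buffer. This pattern isn't consistent across laboratories, so verify it and the best pH, starting near 8.5, for each preparation.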